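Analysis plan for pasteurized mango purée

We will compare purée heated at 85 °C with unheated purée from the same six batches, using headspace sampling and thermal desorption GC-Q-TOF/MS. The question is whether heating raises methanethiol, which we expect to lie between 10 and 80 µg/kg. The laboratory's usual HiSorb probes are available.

Steel-cored probes can miss methanethiol spiked into mango purée even at hundreds of µg/kg, so they could hide a heating effect. We will instead suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above each sample for 150 minutes at 40 °C. This pair measures down to roughly 5 µg/kg, and calibration will span 5 to 100 µg/kg in purée. Because laboratories' results differ, we will spike both heated and unheated purée with methanethiol alone. A sample will be reported as undetected only once spike recovery is confirmed.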